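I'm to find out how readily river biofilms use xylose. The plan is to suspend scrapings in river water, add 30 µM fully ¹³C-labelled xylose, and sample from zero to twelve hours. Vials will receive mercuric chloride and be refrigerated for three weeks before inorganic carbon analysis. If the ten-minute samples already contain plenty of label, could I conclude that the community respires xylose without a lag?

That interpretation treats the sampling time as the moment when everything stopped. Yet biological processes can run on in storage, making an early sample resemble a later one. Neutrophils in cattle blood start dying within hours despite refrigeration, so a delayed assay misrepresents the cells that left the animal.

My ten-minute vials would hold cells and nearly all the xylose for three weeks. Heavy mercury doses don't always stop respiration in sediment slurries, and I have no assurance that biofilms are easier to kill. Slow respiration in storage could look like an instant response and conceal a real lag.

To make the claim, I need matching xylose loss. I'll immediately freeze 2 ml unpoisoned at −20 °C at each time point and measure the labelled xylose remaining. Time-zero vials should show almost no excess ¹³C, and later ones no more than five times the xylose consumed. I'll reject and report those exceeding this beyond measurement error before judging the lag.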